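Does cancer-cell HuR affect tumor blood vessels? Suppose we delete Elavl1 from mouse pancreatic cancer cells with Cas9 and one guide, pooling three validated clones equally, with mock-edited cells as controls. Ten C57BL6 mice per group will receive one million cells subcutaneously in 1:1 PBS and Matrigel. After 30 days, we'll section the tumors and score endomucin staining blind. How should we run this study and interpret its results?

If I imagine getting a convincing vessel difference that later proves unrelated to HuR, I trace it back to making the cells. Mock editing and knockout validation would both miss an off-target mutation or an unusual clone. Could either be large enough? Pooling three clones dilutes individual quirks, so one would need to dominate the tumor and also differ substantially in angiogenesis. A shared off-target edit would survive pooling, but it would have to recur across clones and hit a gene affecting vessels. With a specific guide, I consider both less likely than a real effect of HuR, which stabilizes angiogenic transcripts such as Vegfa.

I also wonder about tumor size. HuR loss may slow growth, and size influences necrosis and vessel density. That could make a difference indirect, although measuring density in viable tissue and comparing overlapping tumor sizes should show whether it matters much.

I would run the study as planned, injecting equal viable cell numbers with one Matrigel lot and recording take rates, growth and final weights. I would score endomucin-positive area and vessel counts per viable area across rim and core, excluding skin and residual Matrigel, and confirm that the tumor cells remain HuR-negative. Lower staining, which I think is the likelier direction, would support cancer-cell HuR promoting vascularization in this subcutaneous model. Similar staining would argue against a large effect on vessel abundance, without addressing perfusion. Re-expressing HuR would be the best follow-up to secure a positive result.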